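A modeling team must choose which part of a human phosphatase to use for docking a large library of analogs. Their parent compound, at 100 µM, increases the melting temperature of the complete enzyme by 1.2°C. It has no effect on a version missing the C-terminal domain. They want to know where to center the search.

For independent sites present only on folded protein,

ΔTm ≈ (R × Tm²/ΔH) × Σ ln(1 + C/Kd),

where R is the gas constant, Tm is in kelvin, ΔH is unfolding enthalpy and C is free ligand concentration. One pocket or many feeble, detergent-like contacts can yield the same sum, and deletion removes either. Hence, measure 100 µM CHAPS on both constructs, and choose a docking site only after an independent titration saturates. Binding to unfolded protein subtracts a similar term, so detergents can also lower Tm. Reports conflict, so check your own shift's sign and size.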